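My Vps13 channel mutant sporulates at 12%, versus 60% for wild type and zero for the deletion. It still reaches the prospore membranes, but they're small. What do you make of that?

It looks like a partial loss of function, and my best bet is that the mutant delivers lipid too slowly for the prospore membranes to grow fully. Normal targeting with poor expansion is what you'd expect from a narrowed channel. Sporulation can also exaggerate a modest defect, since a membrane must grow enough to capture a nucleus, so 12% versus 60% doesn't mean one fifth of the transport rate.

The main alternative is that there is less working protein at the membrane. Blot mutant and wild type during meiosis II and compare their intensities per length of prospore membrane. If the mutant is low, see whether an extra copy rescues it, or whether similarly reduced wild type gives the same defect. Poor ER attachment is also possible, particularly if the substitutions lie near the N terminus, since a protein can reach one membrane without capturing the second.

The most informative next experiment is a time lapse with the Spo20 membrane marker and a histone marker, including wild type and the deletion. Slow growth supports limited lipid supply, whereas normal growth that stops early points toward premature closure. Score only cells that enter meiosis II, and count spores per ascus, since extra dyads and monads would fit failed nuclear capture.

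If protein levels are normal, a second channel mutant with the same phenotype would strengthen the case. Showing slower transfer directly would take purified protein. Compare liposome tethering at the same time, because a weaker grip on either membrane would also slow transfer.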